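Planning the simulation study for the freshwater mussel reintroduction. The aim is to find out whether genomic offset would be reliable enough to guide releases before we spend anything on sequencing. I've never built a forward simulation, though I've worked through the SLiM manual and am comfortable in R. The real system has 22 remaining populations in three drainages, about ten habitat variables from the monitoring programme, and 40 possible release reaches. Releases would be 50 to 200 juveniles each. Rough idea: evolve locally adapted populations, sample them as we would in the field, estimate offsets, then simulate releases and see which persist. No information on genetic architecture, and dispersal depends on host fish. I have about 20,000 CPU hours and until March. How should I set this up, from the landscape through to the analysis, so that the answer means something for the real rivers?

Build it around whether offset picks better releases than habitat matching alone.

1. Use a non-Wright-Fisher model of your real river networks, populations and reaches, with overlapping generations and host fish represented as migration.
2. Let two or three habitat variables drive stabilising selection, keeping the real correlations among all ten.
3. Cross 10, 100 and 1,000 causal loci with low and high dispersal, weak and strong selection, and presence or absence of an unmeasured driver.
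4. Time a pilot. Twenty replicates of those 24 scenarios at 25 hours each cost 12,000 hours. Add neutral mutations afterwards using tree sequences.
5. Sample 20 animals per population and estimate geometric offsets using all ten variables. Joint fits of correlated variables can be noisy with 22 populations, so also try leading principal components, and one lfmm2 fit per variable with effect sizes stacked into one matrix.
6. From saved states, simulate repeated releases of 50 and 200 juveniles.
7. Compare persistence when sources are chosen by each offset, habitat distance, proximity or heterozygosity.

Sequence if one offset method wins across most plausible scenarios.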